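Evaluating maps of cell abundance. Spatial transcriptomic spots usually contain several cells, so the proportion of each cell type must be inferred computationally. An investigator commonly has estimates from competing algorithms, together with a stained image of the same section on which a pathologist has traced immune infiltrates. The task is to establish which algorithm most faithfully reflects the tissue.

Most people begin by calling traced spots positive and all others negative. Yet tracings can omit entire dense infiltrates, and an algorithm that detects them then loses credit. Check the disagreements before scoring. Gather untraced spots with high estimates from all algorithms, an equal number of random spots, and some traced spots. Ask a second pathologist, blind to origin and prediction, to rate infiltration in shuffled crops. Candidates rated above the random controls and similarly to traced tissue point to incomplete annotation. Candidates rated like the random controls suggest true algorithmic mistakes.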